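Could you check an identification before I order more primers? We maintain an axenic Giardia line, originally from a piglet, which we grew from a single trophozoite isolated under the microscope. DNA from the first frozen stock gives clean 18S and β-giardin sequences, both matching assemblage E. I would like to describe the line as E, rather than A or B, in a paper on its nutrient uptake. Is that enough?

Accepting two matching loci is standard, and its weakness appears in mixed samples such as faeces, where both PCRs can favour one assemblage and miss accompanying B. Your line descends from one trophozoite, so there is no co-infecting population to conceal. The ordinary reading holds, and you need no more primers for this purpose. Align both sequences with established references, deposit them, and describe the line as assemblage E. In your methods, state how it was cloned and which stock you sequenced.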